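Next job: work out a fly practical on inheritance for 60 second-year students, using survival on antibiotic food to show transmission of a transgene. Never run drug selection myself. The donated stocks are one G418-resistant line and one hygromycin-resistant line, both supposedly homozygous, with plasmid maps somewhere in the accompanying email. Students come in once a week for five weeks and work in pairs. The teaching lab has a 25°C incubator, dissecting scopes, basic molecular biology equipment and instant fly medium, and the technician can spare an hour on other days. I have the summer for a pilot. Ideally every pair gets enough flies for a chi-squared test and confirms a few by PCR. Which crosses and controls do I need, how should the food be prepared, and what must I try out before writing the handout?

I'd use one line, preferably the G418 one, and an F2 cross, which spares you collecting virgins for 30 pairs. Before term, cross resistant males to susceptible virgins. Intercrossing the F1 should give 75% survival on drug relative to plain food. Include susceptible and homozygous resistant controls on both foods, shared across the class.

Students set up laying cages in week 1, with the technician supplying fresh plates the day before week 2. They then transfer 100 eggs to each food, 50 per vial, inspect pupae in week 3, count adults and run PCR in week 4, and run gels in week 5. Counted eggs matter because dead larvae are invisible. Calculate chi-squared expectations from pooled plain-food survival. Every drug survivor should be PCR-positive, against three quarters of plain-food flies.

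Rehydrate the instant medium with a measured volume of drug solution, and skip live yeast, which lets larvae avoid the drug. Wear gloves, particularly for hygromycin.

Over the summer, check the maps for promoters, primer sites and eye markers. If Hsp70 drives the hygromycin gene, expression at 25°C may be too weak to protect carriers. In that case, pilot it with and without heat shocks (30 minutes in a 37°C water bath on days 1, 3, 5 and 7), which would fall to your technician. G418 is less likely to need them.

Try 0, 100, 250, 500 and 1,000 µg/ml G418 and 0, 25, 50, 100 and 200 µg/ml hygromycin on susceptible and heterozygous flies, and choose the line with the widest clean window. Outcross single males to confirm homozygosity and autosomal linkage, since all sons and daughters should carry the insert. Finally, rehearse the whole timetable, including PCR with a control amplicon, because the drug can delay emergence.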